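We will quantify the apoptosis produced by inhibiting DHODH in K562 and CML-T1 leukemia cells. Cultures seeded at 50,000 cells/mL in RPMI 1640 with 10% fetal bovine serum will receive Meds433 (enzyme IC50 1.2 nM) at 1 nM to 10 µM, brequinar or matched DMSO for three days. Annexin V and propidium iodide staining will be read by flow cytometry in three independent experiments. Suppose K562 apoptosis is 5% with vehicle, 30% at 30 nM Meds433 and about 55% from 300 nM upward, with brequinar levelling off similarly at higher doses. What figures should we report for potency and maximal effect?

I see a response running from 5% to about 55%, so its midpoint is 30%, which is reached at 30 nM. That is 25 times the enzyme IC50, and I want to know whether anything in the culture makes it misleading.

Serum does more than feed the cells. Its albumin can bind a lipophilic inhibitor, and it supplies some uridine for salvage, while plastic may take up a little compound at the lowest doses. These effects could shift potency severalfold, and cells also need substantial enzyme inhibition before their pyrimidines run out. The gap is therefore unsurprising, and I just need to attach the medium and exposure time to the figure. DMSO is matched, and 5% background apoptosis suggests that neither solvent nor handling is doing much harm.

Could the high doses be killing through another target? At 10 µM that is conceivable, but to distort my maximum it would have to contribute substantially by 300 nM and then add nothing over a further thirtyfold range. The flat plateau, shared with brequinar, fits saturation of DHODH much better. Rescue with about 100 µM uridine would confirm the mechanism, but I don't need it to calculate these figures.

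For K562, I would report an apoptosis EC50 of about 30 nM and a maximal effect of about 55% apoptotic cells, which is 50 percentage points above vehicle, after three days in 10% serum. I would take the final values and confidence intervals from four-parameter fits with the top left free, and state that the count includes annexin-positive cells with and without propidium iodide staining. The EC50 is the concentration giving half the maximal increase, so it should not be described as killing half the cells. Brequinar has a similar maximum with lower potency and needs its own fit, as does CML-T1.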